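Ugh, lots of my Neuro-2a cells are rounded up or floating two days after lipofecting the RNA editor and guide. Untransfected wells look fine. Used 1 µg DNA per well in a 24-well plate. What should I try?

My best bet is lipofection toxicity, since 1 µg is about twice the usual amount for a 24-well plate. Drop to 250 to 500 ng total DNA and scale the lipid down with it, to about 1 to 1.5 µL of Lipofectamine 2000 or equivalent. Transfect at 70 to 80% confluence without antibiotics, and change to fresh complete medium after 4 to 6 hours. Pipette gently, as Neuro-2a cells detach easily.

On the same plate, run these alongside your original condition:

- Lipid alone and a GFP plasmid, both at the original dose, test the delivery. If either kills cells, reduce the dose as above.
- Editor alone and guide alone, topped up with empty vector, test the constructs. If only editor wells suffer, try 50 to 150 ng of editor or a weaker promoter. A catalytically dead version will show whether editing is responsible.
- Editor with a non-targeting guide shows whether hitting your target is the problem.

If one plasmid stays toxic at low doses, remake it with an endotoxin-free kit. Check the floaters with trypan blue too, because rounded Neuro-2a cells can be alive, in which case poly-D-lysine coating helps.

Measure editing at 24 and 48 hours and choose the lowest dose that works. If the cells still struggle, switch to a gentler lipid reagent or nucleofection.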